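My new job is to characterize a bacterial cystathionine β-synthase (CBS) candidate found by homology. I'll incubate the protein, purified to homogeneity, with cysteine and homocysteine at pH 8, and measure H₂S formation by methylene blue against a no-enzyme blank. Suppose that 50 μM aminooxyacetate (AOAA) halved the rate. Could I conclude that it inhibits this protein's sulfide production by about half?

I'd be reading one enzyme's behaviour from the gap between treated and untreated samples. That goes wrong when a second susceptible enzyme also influences the signal. In Shewanella oneidensis cultures, the apparent CBS homologs are cysteine synthases, and AOAA increases H₂S, most likely because CysK stops consuming what another enzyme makes.

Such an effect needs at least two catalysts. My tube holds one, and I'm supplying no O-acetylserine, which a cysteine synthase needs to consume sulfide. There is no hidden sink for the drug to close.

So the ordinary reading would hold: AOAA at that dose halves this protein's sulfide production under my conditions. I'll take initial rates in replicate, subtract the blank, divide treated by untreated, and report the percentage inhibition with the substrate concentrations.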